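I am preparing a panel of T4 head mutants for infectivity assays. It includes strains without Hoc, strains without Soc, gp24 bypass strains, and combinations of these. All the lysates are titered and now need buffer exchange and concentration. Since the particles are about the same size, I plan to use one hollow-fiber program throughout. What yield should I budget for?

Pull out every strain lacking both gp24 and Hoc, and exchange those by gravity size exclusion. Use Sepharose 4B in your final buffer and collect the void-volume peak. It will be diluted, but often adequate for plaque or adsorption assays.

Size tells you that the membrane will retain a particle, but these combination mutants can lose infectivity while circulating, even at low pressure. Hoc's small role in heat and pH tolerance gives no warning of this.

There is no single yield to budget. The evidence is limited and sets no safe pressure, so pilot any strain you want to filter beside wild type, saving most of the lysate. Match the planned pressure, flow and pump passes, and hold an unpumped sample in final buffer equally long. From replicate titers, calculate recovery as (titer out × volume out)/(titer in × volume in).

Check the permeate for leakage, a rinse for holdup, and the unpumped sample for buffer or temperature effects. Remaining mutant-specific loss suggests mechanical damage. Scale up only after repeated pilots supply enough infectious phage.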